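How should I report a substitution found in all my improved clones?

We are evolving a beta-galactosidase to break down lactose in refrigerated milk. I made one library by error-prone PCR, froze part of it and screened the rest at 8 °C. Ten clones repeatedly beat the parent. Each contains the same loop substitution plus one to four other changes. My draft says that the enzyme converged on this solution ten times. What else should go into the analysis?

A mutation's frequency among winners reflects both how common it was beforehand and how much the screen favored it. A neutral change carried by a fraction f of the library appears in all k winners with probability f^k. At f = 0.95, ten out of ten happens about 60% of the time.

Your template cannot supply f. Variants below roughly 15–20% can escape Sanger detection and then become the majority through an amplification or cloning bottleneck. Further PCR errors make their descendants look unrelated. How often this happens is not well established, so check your library as follows.

1. Thaw the portion you saved and spread it on plates that select only for the plasmid.

2. Sequence about four colonies chosen without regard to activity. This step matters most, unless you already have deep sequencing of the starting library.

3. Tabulate every change in both groups, counting identical winners once. Include silent changes, because one that always travels with the loop substitution points to a common ancestor.

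4. Label mutations present in both groups as probable background, and estimate f as the fraction of random colonies carrying each. If you cannot recover those colonies, suspect background and report the loop substitution's effect as unknown, even if homologs have it.

5. Judge whether you need more colonies. The chance of seeing a variant among n is 1 − (1 − f)^n. With four, that is 94% at f = 0.5 but only 59% at f = 0.2, so enlarge the sample before writing "enriched."

6. Rank the remaining mutations, favoring different substitutions in one region or with a similar chemical effect.

7. Introduce each candidate, and the loop substitution, individually into a clonally purified, verified parent. Assay them against that parent at 8 °C, using fresh cells. Background can still influence function, so pair any ineffective candidate with the loop change before discarding it.

Leave convergence out of the draft for now.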